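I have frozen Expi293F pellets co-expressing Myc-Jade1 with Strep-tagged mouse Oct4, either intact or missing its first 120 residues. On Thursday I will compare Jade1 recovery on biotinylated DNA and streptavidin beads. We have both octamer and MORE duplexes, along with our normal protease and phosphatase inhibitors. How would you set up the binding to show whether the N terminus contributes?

The natural first attempt is to use those inhibitors, keep everything cold and compare Jade1 bands. However, N-terminally deleted Oct4 can break down selectively during bead incubation, making the missing region look essential. Your mix offers little proteasome inhibition.

Add fresh MG-132 to all lysates, controls, diluents and binding buffers. Diluting a 10 mg/mL DMSO stock 1:500 gives the required 20 µg/mL. The size of the loss is poorly documented, so test an aliquot against DMSO alone before Thursday. Blot the Strep tag and Jade1 in the entire slurry at the start and finish. If either fades despite MG-132, reduce the time or revise the inhibitors.

Take the MORE duplex, since its Oct4 dimer favors Jade1 recruitment. Bind for four hours at 4 °C in 100 mM KCl, then wash three times at the same salt.

Intact Oct4 can depress co-expressed Jade1, flattering the deletion. At similar Oct4 recovery, compare bound/input Jade1 after subtracting that ratio for a Jade1-only lysate. If inputs are far apart, express Jade1 separately and add equal portions.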